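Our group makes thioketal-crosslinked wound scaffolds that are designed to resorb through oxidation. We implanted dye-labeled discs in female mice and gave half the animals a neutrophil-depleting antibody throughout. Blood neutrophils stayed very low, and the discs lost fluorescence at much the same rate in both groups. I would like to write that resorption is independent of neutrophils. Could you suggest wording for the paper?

Write that depleting circulating neutrophils did not appreciably alter resorption and that their role remains unresolved. Even a few survivors entering the discs might oxidize them at full speed.

To say more, implant gp91phox-deficient females and background-matched female controls to test the oxidative burst. Separately, sample discs in irradiated, stem-cell-transplanted mice before and during neutrophil recovery. Stalled resorption in the mutants, together with resorption restarting as neutrophils arrive, would implicate functional neutrophils without excluding macrophages. This reasoning comes from limited work on hyaluronic acid, so your polymer needs its own test.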